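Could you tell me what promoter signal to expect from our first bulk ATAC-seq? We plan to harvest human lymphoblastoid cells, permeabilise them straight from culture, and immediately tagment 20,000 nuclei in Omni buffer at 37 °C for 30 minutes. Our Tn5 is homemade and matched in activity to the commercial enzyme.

Homemade enzyme is the usual worry, but once activity is matched it performs like the bought kind.

I also looked at your inherited temperature. A standard setting shortchanges a sample when its preparation has moved its best conditions away from those the recipe was written for. Formaldehyde does this to nuclei: once they are fixed, 37 °C sacrifices promoter signal, and 55 °C raises transcription start site enrichment by about half, at the price of more mitochondrial reads.

Your cells, however, go directly from flask to reaction. They are native, the very material that 37 °C suits, and the hotter reaction would lower their enrichment. Expect a strong peak over start sites, plausibly in the mid-teens relative to coverage 2 kb away, though the number depends on your pipeline. Run the 30 minutes at 37 °C as planned.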